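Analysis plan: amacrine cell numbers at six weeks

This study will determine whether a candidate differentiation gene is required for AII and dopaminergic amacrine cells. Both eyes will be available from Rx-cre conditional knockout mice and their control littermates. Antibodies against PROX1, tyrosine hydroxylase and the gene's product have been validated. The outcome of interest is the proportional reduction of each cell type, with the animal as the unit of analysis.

**Primary comparison.** We will compare fully deleted nasal retina with control retina matched for region and eccentricity, using nasotemporal sections at the optic nerve head. Temporal fields will be tabulated separately. Dorsoventral sections are unsuitable because Rx-cre can spare cells outside nasal retina, diluting cell-autonomous loss in proportion to the fraction spared.

**Region definition.** Orientation and laterality will be recorded before eye removal. Since support for nasal completeness is qualitative and narrow, preliminary wholemounts stained for the gene product will fix the regions before counting. A different map will override our default.

**Totals.** Fellow eyes will be wholemounted. Bright PROX1 nuclei bordering the inner plexiform layer will be scored as AII cells in one central and one peripheral 0.045 mm² field per quadrant. Totals will equal mean density times retinal area, with quadrant values retained. Dopaminergic cells will be counted exhaustively.

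**Interpretation.** Losses will require confirmation by independent markers. For types normally expressing the product in adulthood, survivors will be classified as escaped if positive and persisting without it if negative. Suspected indirect losses will be assessed in every quadrant.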